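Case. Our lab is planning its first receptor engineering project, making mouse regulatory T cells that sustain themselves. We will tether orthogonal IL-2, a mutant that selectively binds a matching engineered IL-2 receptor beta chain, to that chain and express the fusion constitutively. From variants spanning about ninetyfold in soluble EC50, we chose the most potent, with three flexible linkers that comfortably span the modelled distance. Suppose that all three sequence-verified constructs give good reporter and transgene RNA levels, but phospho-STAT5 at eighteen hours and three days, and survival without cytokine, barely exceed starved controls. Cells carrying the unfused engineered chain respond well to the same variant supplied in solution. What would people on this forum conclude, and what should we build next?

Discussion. The tempting reading is that the tethered cytokine never engages its receptor, so you need more linkers. But three flexible linkers with ample reach failed alike, which makes distance a poor suspect. Good reporter and RNA levels argue against failed delivery or transcription, and the soluble response shows that this variant, this chain and the downstream pathway work together.

What else would look like a receptor that never fires? One that engages too well might. I know from IL-2 biology that the engaged complex is internalised and its beta chain sent for degradation. A tether holds the ligand at a very high local concentration from the moment it folds, so a tight binder could drive continual removal, or trap the receptor with the common gamma chain before it reaches the surface. RNA and reporter would look fine throughout. Soluble EC50 rewards capturing scarce ligand, which the tether has made largely unnecessary.

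Could you simply have missed a useful early signal? There may have been a burst before eighteen hours, but poor survival says it was not enough. Feedback inhibition remains possible, though it too would argue for gentler stimulation. The rival I cannot dismiss is that the fusion misfolds or masks a binding face. None of your measurements follows the fusion protein, and all three constructs share one ligand, so they cannot distinguish that from excessive engagement.

Changing binding strength can. If engagement removes the receptor, weakening it should restore surface protein and, at some intermediate strength, lasting signalling. If the architecture is defective, weaker variants should fail too.

I lean towards excessive engagement, with only moderate confidence, and would not conclude that tethering has failed. Keep one linker and build fusions across your ninetyfold range, including the weakest variant. Stain for surface and total fusion protein alongside a nonbinding version, since poor surface expression even of that version would point towards folding or export. Then choose by day-three phospho-STAT5 and cytokine-free survival. My bet is that a weaker variant wins.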